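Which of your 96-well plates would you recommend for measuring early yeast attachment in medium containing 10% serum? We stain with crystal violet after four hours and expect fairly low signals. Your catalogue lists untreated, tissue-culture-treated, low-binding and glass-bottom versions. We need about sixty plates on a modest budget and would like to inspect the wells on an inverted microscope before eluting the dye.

I'd choose the tissue-culture-treated plates, in a clear, sterile, flat-bottom format with lids. They generally support yeast attachment in serum, suit routine inverted microscopy and are affordable at sixty plates.

Untreated plates are a good alternative if cheaper, because serum coats both surfaces and can narrow the difference, so compare one of each with your strain before ordering the lot. Low-binding plates suppress the attachment you want to measure, and glass-bottom plates only justify their cost for high-resolution or oil-immersion imaging.

To get the most from a low signal:

1. Start with 100 µL per well at about a million cells/mL, going up to tenfold higher if needed.
2. Include cell-free blanks with 10% serum, which itself takes up some dye, and keep to one serum lot.
3. Wash gently twice with PBS, stain with 0.1% crystal violet for 15 minutes and rinse.
4. Inspect with a little water in the wells for a clearer image. If you use Candida albicans, expect germ tubes in serum at 37 °C, which add signal without adding cells.
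5. Dry, elute in just 100 µL of 30% acetic acid and read at 570 to 595 nm.

If readings remain close to the blanks, count attached cells in a few fixed fields per well instead.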